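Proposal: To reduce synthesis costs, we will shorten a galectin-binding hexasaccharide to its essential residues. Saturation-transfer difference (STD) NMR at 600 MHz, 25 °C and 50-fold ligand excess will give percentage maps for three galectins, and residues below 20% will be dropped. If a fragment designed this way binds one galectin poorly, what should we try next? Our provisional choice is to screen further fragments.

Review: The design discards material because one response is missing. That is unsafe whenever the response has requirements of its own, since a real event may fail to meet them. In mouse hunger neurons, an engineered Gs-coupled receptor can stimulate feeding while the standard activity marker, c-fos, stays unchanged for unknown reasons. Trusting the marker would mean rejecting a working receptor.

For a sugar residue to show STD, its lines must remain measurable. Binding can broaden them past that point even at 50-fold excess, probably by exchange between free and bound forms. Your cutoff could then remove a key residue while keeping whichever survivor was scaled to 100%.

I would return to the hexasaccharide before making more fragments, and preferably before making any. For each galectin, lay the unfiltered off-resonance spectrum over a matched spectrum of ligand alone. Severe broadening confined to certain protons, and seen only with protein, is evidence for keeping that residue. For that galectin, replace the percentages and cutoff with a qualitative account of broadening and STD together. Lines already broad in the free sugar remain undetermined. Trim only residues that are both sharp and without STD.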